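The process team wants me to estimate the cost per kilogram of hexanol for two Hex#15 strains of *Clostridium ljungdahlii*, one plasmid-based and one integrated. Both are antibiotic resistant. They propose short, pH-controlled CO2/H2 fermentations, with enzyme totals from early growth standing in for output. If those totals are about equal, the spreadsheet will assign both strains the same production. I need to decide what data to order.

My costs will depend heavily on output, and early enzyme totals can't supply that number. These strains can look alike in early growth and be nearly threefold apart in enzyme by stationary phase. Assigning equal production could badly undervalue the integrated strain.

I need complete runs with measured final titers. I also need equal antibiotic exposure. With it, I'd expect roughly a five- to eightfold advantage for integration, whereas dosing only the plasmid strain gives over tenfold and mixes treatment with strain. Those figures apply to one integration site, so our own measurements must fill the spreadsheet.

I'll request a pilot tracking optical density, pH and products to locate both plateaus, followed by side-by-side triplicates with the same gas, pH and antibiotic. Each vessel gets sampled in early exponential phase and upon entering stationary phase, with enzymes quantified against peptide standards to help explain any gap.

I'll calculate the costs from hexanol titers taken after production has flattened, and tell the team to book full-length fermentations.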